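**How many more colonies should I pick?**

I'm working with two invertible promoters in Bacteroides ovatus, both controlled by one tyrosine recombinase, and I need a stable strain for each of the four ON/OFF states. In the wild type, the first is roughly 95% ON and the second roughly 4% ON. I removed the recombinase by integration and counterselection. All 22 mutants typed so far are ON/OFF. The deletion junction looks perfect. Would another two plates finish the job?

Probably not. Your mutants inherited the culture's dominant state. If the switches are independent, OFF/ON has frequency 0.05 × 0.04 = 0.002, and a 95% chance of seeing it requires ln(0.05)/ln(0.998), around 1,500 clones. Siblings from one integrant can make the odds worse.

Keep one mutant, unlock it, and lock it again. Clone the recombinase with a functional promoter into a replicating E. coli–Bacteroides shuttle vector, mate it in, and select. Avoid integrating vectors, because you must lose the gene afterwards.

Supplied this way, the enzyme can flatten the natural bias. That isn't established across recombinases, so run orientation PCR next to your mutant and wild type. You want convincing ON and OFF products at both sites. Otherwise, grow longer or change expression.

Now subculture several lines without drug, patch for sensitivity, and type about 30 cured colonies. Use those frequencies to size any further screen, as they needn't be equal. Restreak several isolates per state, confirm that vector and recombinase are gone, and retype after passage.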